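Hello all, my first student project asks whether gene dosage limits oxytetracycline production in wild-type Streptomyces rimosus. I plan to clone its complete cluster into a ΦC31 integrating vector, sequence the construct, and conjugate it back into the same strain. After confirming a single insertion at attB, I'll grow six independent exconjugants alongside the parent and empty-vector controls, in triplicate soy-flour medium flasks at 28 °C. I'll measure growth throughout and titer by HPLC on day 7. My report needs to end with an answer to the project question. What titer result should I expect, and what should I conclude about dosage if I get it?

Going from one cluster to two suggests a doubling if output is proportional to copy number, and less if precursors become limiting. Before reading titer that way, I need to consider what else this construct changes.

Integration interrupts the attB gene and introduces a marker, either of which could alter production, but the empty vector controls for both. S. rimosus is prone to rearrangements, but six independent exconjugants should expose an odd clone. The growth measurements will show whether a gain merely reflects biomass. The cluster also brings its own regulatory and resistance genes, which could make the response nonlinear, though that still counts as dosage of the whole cluster.

The insertion also gives the cluster a new location. As I recall, the native copy lies in an arm of the linear chromosome, whereas ΦC31 attB lies in the central core. Position can change expression severalfold in Streptomyces, so the added copy could be much more or less active than the original, though labs report mixed results on whether moving a cluster raises titer. The empty vector cannot control for this because it has no cluster to express. A higher titer might therefore arise with just one copy at attB, while an unchanged titer might mean that the added copy is quiet.

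My best guess is that titer will rise above the empty-vector control, possibly by more than twofold, but even an exact doubling would risk crediting dosage with an effect of location. Since the report must answer the dosage question, I would also put the construct into a strain with the native cluster deleted, giving native-only, attB-only and two-copy strains. If two copies outperform both single-copy strains, that supports dosage limitation, whereas attB alone matching the elevated two-copy titer points to location. Until that comparison exists, I would conclude from a rise only that an extra cluster at attB increases production, with dosage and position unresolved.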